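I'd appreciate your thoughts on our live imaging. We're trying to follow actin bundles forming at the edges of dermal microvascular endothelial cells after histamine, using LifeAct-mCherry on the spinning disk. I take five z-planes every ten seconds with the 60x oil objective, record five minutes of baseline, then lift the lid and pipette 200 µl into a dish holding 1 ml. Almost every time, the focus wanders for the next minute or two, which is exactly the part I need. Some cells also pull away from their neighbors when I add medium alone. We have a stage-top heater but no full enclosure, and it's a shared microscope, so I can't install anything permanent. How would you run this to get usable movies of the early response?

I'd stop lifting the lid, since cooling and touching the dish probably cause the drift, while pipetting shear makes cells retract. Run fine tubing through a spare lid, tape it to the stage, and deliver 100 µl of warm 11x histamine over 15 seconds, far from your field. Practice with dye to check mixing.

The oil objective draws heat from the dish, so borrow a removable objective heater and equilibrate for 30 minutes. Use hardware autofocus if available. Otherwise, widen the stack by 2 µm each way at lower laser power, or try a dry 40x.

Make the histamine in the same HEPES-buffered medium the cells have settled in for an hour, because fresh serum or a pH change can also trigger retraction. Record a vehicle addition first, and proceed once that leaves the junctions quiet.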